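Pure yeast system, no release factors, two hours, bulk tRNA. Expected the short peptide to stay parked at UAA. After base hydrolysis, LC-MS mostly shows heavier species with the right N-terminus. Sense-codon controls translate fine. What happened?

The ribosomes most likely read through UAA. With no release factors competing, two hours can be ample for near-cognate tRNAs in the bulk pool to decode it, typically inserting glutamine, tyrosine or lysine in yeast. How readily this happens varies between purified systems, so check it in yours.

Compare your masses with extensions to the downstream in-frame stops or the mRNA end, allowing each of those residues at UAA. Confirm by MS/MS, since glutamine and lysine differ by only 0.036 Da. If nothing fits, search the other frames.

Next time, sample at 2, 5, 10 and 20 minutes and quench at the earliest good yield. Lower free magnesium as far as elongation tolerates. For longer parking, supply only the charged tRNAs your peptide needs, avoiding those three if possible, or add catalytically inactive eRF1 (AGQ) if an occupied A site is acceptable.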